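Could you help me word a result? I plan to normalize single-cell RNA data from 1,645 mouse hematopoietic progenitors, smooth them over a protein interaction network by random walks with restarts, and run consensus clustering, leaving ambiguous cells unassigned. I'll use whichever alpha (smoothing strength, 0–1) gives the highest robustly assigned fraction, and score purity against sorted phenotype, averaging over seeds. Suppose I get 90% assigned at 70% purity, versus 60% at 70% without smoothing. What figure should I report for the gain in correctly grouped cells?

The fraction of all cells correctly grouped is the assigned fraction multiplied by the purity among assigned cells, provided purity is calculated per cell rather than as an unweighted average over clusters. Smoothing gives 0.90 × 0.70 = 63%, and no smoothing gives 0.60 × 0.70 = 42%. Out of 1,645 cells, that is about 1,036 versus 691.

One possible concern is that choosing the best alpha flatters the result. That would matter if alpha were chosen for agreement with the sorted phenotypes, but the selection here never sees those labels. Picking the maximum assigned fraction can capture a little favourable noise, although with one tuning parameter and averaging over seeds, this should be small beside a 30-point difference. Heavy smoothing could also produce stable but meaningless clusters, but purity would then fall, and it has held at 70%.

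Another concern is that purity tends to rise when cells are split into more clusters. To erase the gain, the smoothed purity would have to be inflated from about 47% to 70%, which would require much finer splitting. Nothing described suggests that, and finer splitting usually makes robust assignment harder. Giving the cluster counts alongside the result is sufficient.

The figure to report is a gain of 21 percentage points, equivalent to about 345 more cells or a 50% relative increase. Suitable wording would be: "With alpha selected without reference to phenotype labels, network smoothing increased the robustly assigned fraction from 60% to 90% at unchanged purity (70%). The proportion of all cells assigned to a cluster whose most common sorted phenotype matched their own therefore rose from 42% to 63%."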